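When you study a tagged protein, whose behaviour are you seeing?

Take a kinase carrying a small mutation. Purified with the tag MBP, it works. Purified with GST, it barely does, though the normal enzyme tolerates both. Nobody knows why, but your verdict on that mutation depends on the handle you chose.

Now take the fluorescent tag mNeonGreen. In worm neurons it forms spots with no partner attached, probably by clumping, so an evenly spread protein could seem to occupy organelles. Both times, something we treat as inert contributes to the result.

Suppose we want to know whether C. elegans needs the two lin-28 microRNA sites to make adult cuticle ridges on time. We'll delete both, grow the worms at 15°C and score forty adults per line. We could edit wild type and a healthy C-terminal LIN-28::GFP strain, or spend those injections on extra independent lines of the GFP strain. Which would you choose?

Notice that the extra lines would all share one attachment. As with the kinase, we'd be judging a mutation through its tag. But where mNeonGreen can add a finding, this GFP removes one. It blunts LIN-28, so the surplus protein does too little, and we'd underrate the sites.

So edit both strains. A fusion can be normally abundant, support normal growth, and still be too weak to reveal an overexpression phenotype. Make precisely the same deletion in each, and compare each with its parent. Read expression from stage-matched green larvae, and get your answer about the ridges from untagged adults.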